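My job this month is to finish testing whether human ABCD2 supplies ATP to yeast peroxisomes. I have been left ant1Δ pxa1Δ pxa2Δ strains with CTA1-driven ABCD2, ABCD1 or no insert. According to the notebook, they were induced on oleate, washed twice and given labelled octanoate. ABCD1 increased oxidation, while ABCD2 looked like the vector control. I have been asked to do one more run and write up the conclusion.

Repeating those conditions could simply repeat a false negative. Cells fed oleate make oleoyl-CoA, and ABCD2 handles it well, apparently at the expense of ATP. The masking survives washing. ABCD1 prefers longer chains, so its success cannot vouch for the medium.

The change that matters is growing the cells on ethanol without added fatty acid, which still leaves adequate β-oxidation. After a full day in selective 0.5% glucose, I'll grow them overnight at 28°C in 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6, and supplements. Tween 80 stays out because it is an oleate ester.

I'll keep the octanoate assay unchanged and judge ABCD2 against ethanol-grown vector, using (labelled CO₂ + acid-soluble products) / (time × cell number).

Switching carbon source also changes metabolism and expression, so a gain would not prove competition. I'll include ethanol flasks with oleate added, where that gain should shrink. Since the case for ABCD2 rests on oxidation alone, I'll confirm any positive with peroxisomal ATeam and check that cytosolic ATP is comparable.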